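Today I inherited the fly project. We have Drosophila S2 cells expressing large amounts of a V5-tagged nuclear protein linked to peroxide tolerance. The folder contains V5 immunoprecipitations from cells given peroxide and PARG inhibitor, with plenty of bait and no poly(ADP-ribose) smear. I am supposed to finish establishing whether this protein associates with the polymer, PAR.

Was there any PAR to bring down? Too much CHD6 sharply reduces its production in human cells, and blocking PARG cannot save unmade polymer. I don't know whether this fly protein acts similarly.

My first blot will compare total PAR before and after peroxide in expressing and tag-only cells, all with inhibitor. If expression flattens the response, those blanks settle nothing. I'll then fish the protein out of extract with bead-bound biotin-PAR and detect V5. I need clean biotin-only and tag-only controls, plus a known binder that works.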